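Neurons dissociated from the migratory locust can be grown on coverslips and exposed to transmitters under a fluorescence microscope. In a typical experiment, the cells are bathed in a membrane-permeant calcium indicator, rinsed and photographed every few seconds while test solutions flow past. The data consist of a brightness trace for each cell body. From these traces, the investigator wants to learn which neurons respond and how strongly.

Most people first borrow a dye and loading recipe from another insect. Cultured locust neurons, however, rapidly sequester and expel several common acetoxymethyl (AM) ester dyes. Little indicator remains in the cytosol, so responses look small or absent, and drift correction cannot restore them.

Begin instead with Cal-520 AM. Wash for 10 minutes in L15 medium with 10 mM HEPES at pH 7.3, then load with 8 µM dye in that medium for 90 minutes at 30 °C. Fluorescence should stay diffuse and steady for a whole session. Puncta suggest trapping, while fading in unilluminated fields suggests loss.

Before interpreting responses, apply the ionophore calcimycin at 5 µM, early in some dishes and late in others. It bypasses receptors, so a weak signal implicates the dye. If the late signal is weaker, shorten the session or revise the loading.

The dye failures rest on qualitative observations from one laboratory. Cal-520 works in larval antennal lobe neurons cultured for at least a week, and other preparations need their own check.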